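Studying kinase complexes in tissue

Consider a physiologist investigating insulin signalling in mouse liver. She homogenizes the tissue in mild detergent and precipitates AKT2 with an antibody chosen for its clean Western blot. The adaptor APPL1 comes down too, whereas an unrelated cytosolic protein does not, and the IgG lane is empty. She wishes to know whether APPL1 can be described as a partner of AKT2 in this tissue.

Her controls exclude general stickiness, yet all would pass if the antibody also captured AKT1 with APPL1 attached. A Western blot tests recognition of unfolded protein, and an antibody may discriminate less well in a native extract.

The remedy is to follow the relative and remove the bait. She should compare the epitope region across the AKT family, then probe input, IgG and IP lanes for APPL1, AKT2 and each plausible cross-reactor. Similar sizes call for duplicate membranes. Even a relative undetectable in the homogenate needs checking, since precipitation can concentrate it.

She should then repeat everything with Akt2-knockout liver, where nothing can arrive by way of AKT2. Disappearance of AKT1 and APPL1 from that precipitate, despite their presence in the input, establishes that recovery requires AKT2. Persistence of both above IgG reveals cross-reaction and leaves the isoform unresolved. It does not measure AKT1's share of the normal signal, particularly if the inputs show more AKT1 in the knockout.

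A second antibody validated by knockout IP can decide the matter. Precipitating APPL1 and blotting for each isoform provides a further check.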